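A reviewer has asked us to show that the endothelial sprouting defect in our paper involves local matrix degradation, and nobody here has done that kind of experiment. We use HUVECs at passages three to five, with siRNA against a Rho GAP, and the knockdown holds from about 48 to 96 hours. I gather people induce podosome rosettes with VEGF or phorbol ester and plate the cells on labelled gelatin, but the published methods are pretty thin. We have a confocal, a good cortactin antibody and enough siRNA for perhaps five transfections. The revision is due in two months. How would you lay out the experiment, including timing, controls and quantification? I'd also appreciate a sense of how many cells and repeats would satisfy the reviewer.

I'd replate knockdown cells on fluorescent gelatin and measure degradation and rosettes at about 72 hours. Spend two weeks piloting, first with untransfected cells and then with one transfection, four on three independent transfections and two on analysis, leaving one transfection spare.

- Coat coverslips with 50 µg/mL poly-L-lysine (20 minutes), 0.5% glutaraldehyde (15 minutes) and 0.2 mg/mL Oregon Green gelatin (10 minutes), washing between steps. Quench with fresh 5 mg/mL sodium borohydride for three minutes and wash thoroughly.
- Seed about 25,000 cells per well of a 24-well plate and allow two hours for attachment. Pilot 50 ng/mL VEGF for 4, 8 and 24 hours, and 50 ng/mL PMA for 1 and 4 hours. Choose moderate degradation, so either direction of change shows.
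- Favour VEGF for its relevance to sprouting, with reduced serum and growth factors beforehand. PMA is your positive control and fallback, but may bypass the affected signalling.
- Compare non-targeting and GAP siRNA, each unstimulated, stimulated and stimulated with 25 µM GM6001. Include a cell-free coverslip, confirm knockdown in leftover cells and add a second siRNA or rescue if possible.
- Fix in 4% paraformaldehyde and stain with cortactin, phalloidin and DAPI. Count rosettes as rings positive for both actin and cortactin.
- Inspect raw images from every condition before thresholding. Losing a Rho GAP may make cells pull hard enough to tear a coating that withstands controls, inflating apparent degradation. Your HUVECs may not, but look for sharp-edged gaps beside bright, bunched gelatin that persist with GM6001. Exclude tears and report torn area and excluded cells. If tearing dominates the pilot, try a shorter incubation or stronger crosslinking for all conditions.
- Choose fields using DAPI, keep settings constant and score blind. Report degraded area per cell, cell area and the percentages of cells degrading and bearing rosettes.

Three experiments with duplicate coverslips and about 100 cells per condition each time usually satisfy reviewers. Score 300 for rosettes, which can be scarce, and run statistics on experiment means, paired by transfection. If rosettes remain rare, rely on degraded area, since holes outlast them.

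Gelatin alone won't link degradation to sprouting, so use the same transfections for your sprouting assay, with and without GM6001. If knockdown reduces degradation, ask whether the inhibitor mimics the defect. If it increases degradation, try rescuing with a low dose. Either result would support involvement, though I'd avoid claiming proof.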